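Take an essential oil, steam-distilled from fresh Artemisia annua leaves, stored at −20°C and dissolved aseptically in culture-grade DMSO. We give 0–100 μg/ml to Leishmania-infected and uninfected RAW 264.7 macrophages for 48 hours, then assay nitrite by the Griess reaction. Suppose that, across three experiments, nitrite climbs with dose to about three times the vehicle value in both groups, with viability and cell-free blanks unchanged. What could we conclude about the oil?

The Griess reaction measures nitrite, a stable product of the nitric oxide that macrophages release. Since the cell-free blanks are unchanged, we know that the oil is neither supplying nitrite nor producing the colour itself. Since viability is unchanged, we cannot put the threefold rise down to a difference in the number of living cells. The cells are making more nitrite.

RAW 264.7 cells respond strongly to bacterial endotoxin, so we should consider whether it could be the real stimulus. Any endotoxin in the medium or serum would be present in the vehicle wells too and would not rise with the dose of oil. To produce this pattern, it would have to come in with the oil itself. That is a real possibility for an aqueous plant extract, but lipopolysaccharide is a large, non-volatile molecule that stays behind in the still, and it partitions poorly into the oil that separates from the condensate. Frozen storage and aseptic dissolution in culture-grade DMSO leave little opportunity for bacteria to add it afterwards. We therefore have no plausible source of a meaningful amount, and can attribute the response to the oil.

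Next we compare the two groups. Uninfected cells respond by about the same factor as infected cells, so the effect does not require the parasite, and it is more than a reversal of parasite-induced suppression. Nitric oxide is one of the main ways macrophages kill Leishmania, which makes the response relevant, although we have not measured parasite killing here.

We conclude that the oil stimulates nitric oxide production by RAW 264.7 macrophages in a dose-dependent manner, raising nitrite about threefold over 48 hours at non-toxic concentrations, whether or not the cells are infected.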